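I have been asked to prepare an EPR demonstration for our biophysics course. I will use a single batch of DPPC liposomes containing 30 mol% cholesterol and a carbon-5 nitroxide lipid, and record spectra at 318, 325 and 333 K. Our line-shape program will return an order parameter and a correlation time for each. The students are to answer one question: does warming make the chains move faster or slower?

I should use the ordinary reading and take a falling probe correlation time to mean faster chain motion.

The case that would make me hesitate is a comparison between samples with and without cholesterol. In simulated fluid DPPC, adding the sterol slows a carbon-5 nitroxide about twofold, while the host segment gains order and keeps nearly the same effective time. Results on that differ between labs, so anyone making that comparison should check their own system by simulating both compositions and fitting order and time separately for matched probe and host axes.

My cholesterol content never changes, however. All three spectra come from one batch in the fluid range, and the students need only a direction. On warming, probe and host times fall together. The probe is slower than the host in absolute terms, but that doesn't reverse the trend.

I will let each temperature settle, record the spectrum, and have the class plot the fitted probe time against temperature. They can read the direction from that plot, and I won't set up any simulations.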